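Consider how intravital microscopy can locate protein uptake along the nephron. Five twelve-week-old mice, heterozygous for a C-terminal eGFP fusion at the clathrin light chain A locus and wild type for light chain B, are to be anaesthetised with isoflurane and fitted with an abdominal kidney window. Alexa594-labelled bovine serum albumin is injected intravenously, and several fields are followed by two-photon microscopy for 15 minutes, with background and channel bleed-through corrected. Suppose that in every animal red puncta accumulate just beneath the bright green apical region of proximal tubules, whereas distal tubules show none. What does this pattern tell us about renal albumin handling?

Let's follow the albumin. Some crosses the glomerular filter and reaches the proximal tubule, whose apical membrane is rich in megalin, cubilin and clathrin-coated pits. After internalisation, vesicles shed their coats and deliver cargo to endosomes slightly deeper in the cell. Red puncta beneath a green apical band within 15 minutes are just what we would expect from that sequence.

Could the eGFP distort the process? The light chain's C terminus lies near the triskelion vertex, so an effect on assembly is conceivable. But we still have an untagged A allele and normal light chain B, and we can see that uptake occurs. To change our reading, the tag would have to create proximal uptake or selectively abolish distal uptake. A modest change in coat kinetics would do neither, although it could matter if we wanted exact rates.

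Could the red signal be something else? Proximal tubules have autofluorescent lysosomes, but those would not progressively brighten after injection, and background and bleed-through have been corrected. Free dye or labelled fragments could contribute, but with a properly purified conjugate and such a short interval, they are unlikely to dominate.

We should also remember that the distal tubule sits downstream. Proximal retrieval leaves it little albumin, so an absence of puncta shows no detectable uptake under these conditions, without testing what it could do with a larger load.

We can conclude that, in the superficial cortex imaged, filtered albumin is rapidly taken up by proximal tubules into subapical endocytic compartments, with no detectable distal contribution. The position of the puncta fits the established clathrin-mediated route. The images locate that uptake, although they do not by themselves prove clathrin dependence, measure the amount filtered or show the albumin's eventual fate.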